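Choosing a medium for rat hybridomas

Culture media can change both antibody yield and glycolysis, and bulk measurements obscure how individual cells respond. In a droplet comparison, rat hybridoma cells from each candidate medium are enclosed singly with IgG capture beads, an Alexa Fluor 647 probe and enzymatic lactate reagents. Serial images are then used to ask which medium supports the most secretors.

Conventional validation uses cell-free standards, which cannot detect dye destruction requiring both cells and lactate reagents. Mouse B cells can cause such destruction, but hybridomas need their own check. Image live cells from every medium with and without those reagents. Before estimating secretion, calculate whole-droplet loss as 100 × (initial intensity − lowest later intensity) / initial intensity. Losses exceeding the median plus three standard deviations of occupied droplets lacking lactate reagents make IgG unmeasurable. Report their frequency. If it is high, compare IgG without lactate reagents, because the remaining cells may be unrepresentative.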